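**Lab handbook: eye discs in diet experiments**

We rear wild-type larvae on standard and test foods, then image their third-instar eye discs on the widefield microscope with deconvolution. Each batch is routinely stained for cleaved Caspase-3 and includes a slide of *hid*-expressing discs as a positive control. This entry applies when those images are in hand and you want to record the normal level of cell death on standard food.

1. Before recording death as low, stain standard-food siblings for cleaved Dcp-1 (1:200). Caspase-3 can miss normal death even when the *hid* slide is bright.
2. Find the furrow with phalloidin, because Dcp-1 may label dying progenitors immediately ahead of it.
3. At constant settings and threshold, divide positive by total pixels in the anterior eye field. Whole-disc scoring dilutes local signal.
4. Judge from your own controls, since the band appears in some laboratories' hands and not others, without explanation.
5. Log two blank stains as "little detected," because unlabeled tissue may still contain dying cells.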